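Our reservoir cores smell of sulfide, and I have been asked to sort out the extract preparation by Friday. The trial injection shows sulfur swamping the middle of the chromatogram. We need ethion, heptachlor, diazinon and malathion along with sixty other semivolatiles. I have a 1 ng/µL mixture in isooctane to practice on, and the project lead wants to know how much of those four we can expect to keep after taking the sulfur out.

The customary move is to declare copper too destructive and make up tetrabutylammonium sulfite, but that treats all copper as though it were fine powder. Coarse granules should leave me nearly nine-tenths of each of these pesticides in solvent. Sulfite would cost more effort and could serve the worst-recovered compounds less well.

So the crucial purchase is high-purity, 10–40 mesh metal. I'll activate it in concentrated HCl and triple-rinse successively with ultrapure water, methanol and dichloromethane. It goes in by half teaspoons until new granules stop tarnishing, then sits in the fridge until morning, when I'll add more if tarnishing has resumed. I won't improvise, because I can't be sure that surface area alone explains the mildness.

I'll run three treated portions, untreated partners and a treated blank, with internal standard going in last. Dividing normalized treated responses by untreated ones gives the fraction kept.

I'll tell the lead to expect 85–90% provisionally, as there is little to go on beyond solvent standards. A fortified core extract, less its native content, must confirm that figure and show no remaining sulfur peak.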